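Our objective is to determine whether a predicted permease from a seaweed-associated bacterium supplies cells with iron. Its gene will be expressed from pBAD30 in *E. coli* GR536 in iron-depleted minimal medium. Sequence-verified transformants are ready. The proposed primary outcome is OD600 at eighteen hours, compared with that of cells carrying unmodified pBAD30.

A quick endpoint comparison could mistake reduced killing for iron uptake. Unmodified pBAD30 promotes lysis by GR536's resident phage ϕ80, and an insert can lessen this simply by interrupting the cloning site.

We will therefore first compare the vector with plasmid-free and inactive-permease cultures, plotting six-minute readings linearly to expose dips before OD600 reaches 0.25. Plaque assays on supernatants from that window will test for phage release. Only controls that grow like the plasmid-free host without crashing will be retained, and the permease must outperform them specifically in iron-depleted medium.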